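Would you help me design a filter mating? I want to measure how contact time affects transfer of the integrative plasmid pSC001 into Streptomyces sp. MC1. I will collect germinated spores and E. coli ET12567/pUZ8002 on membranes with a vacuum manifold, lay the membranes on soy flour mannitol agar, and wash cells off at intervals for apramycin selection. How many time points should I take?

The agar under your membranes matters before any time point does. In ordinary plate matings, MC1 gives no pSC001 clones on soy flour mannitol, although it does on casein starch agar. If filters behave likewise, your entire curve will read zero. On casein starch plates, donor S17-1 also typically raises MC1's yield 10 to 30 times over yours.

Begin with a single contact time of 18 hours at 30 °C, testing both donors over both agars with 10 mM MgCl₂. A liter of casein starch agar takes 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7.0. Load 10⁷ spores and 10⁷ washed donors per membrane, and include plasmid-free donors as controls.

Select on casein starch with 50 µg/mL each of apramycin and nalidixic acid, and count after ten days. Include yellow, creamy, nonsporulating colonies, since MC1 clones look that way on this selective agar with magnesium. Restreak without magnesium and check both integration junctions by PCR.

"Do we know what's wrong with the soy plates?"

The reason is unsettled, and MC1 does grow on them. Run five or six time points with whichever pairing gives the most verified clones.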